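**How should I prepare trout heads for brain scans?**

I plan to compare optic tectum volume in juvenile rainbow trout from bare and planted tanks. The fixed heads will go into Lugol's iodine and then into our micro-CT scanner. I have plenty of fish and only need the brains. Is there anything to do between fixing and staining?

**Best answer**

Yes, take out the lenses. People expect trouble from teeth and bone, but fish lenses stain strongly with iodine and can cause artefacts of their own. Streaks across the tectum could shift the boundary you trace. The evidence is anecdotal and concerns goldfish and bamboo sharks, so for trout this is a cheap precaution.

Make a small cut at the edge of each cornea, sever the suspensory ligament and lens muscle, and lift out the lens. Leave the eye cup where it is. Then stain, scanning at solution changes until the tectum has sharp edges and a fairly even interior. Look through the slices near the orbits for streaks or distorted grey values.

If you later need intact eyes or get an irreplaceable fish, stain and scan a spare head first. Remove its lenses and rescan at once with identical settings. An unchanged tectum means the eyes can stay whole, while artefacts that vanish call for lens removal wherever dissection is allowed.

For this batch, remove both lenses before staining.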